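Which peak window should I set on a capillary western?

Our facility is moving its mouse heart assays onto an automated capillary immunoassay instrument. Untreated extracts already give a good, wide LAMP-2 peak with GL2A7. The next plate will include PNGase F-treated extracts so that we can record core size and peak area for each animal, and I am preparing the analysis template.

Best answer: Most people would keep the antibody and move the window to around 40-50 kDa. Expect a flat trace if you do, because PNGase F can abolish GL2A7 binding, and capillary separation will not restore it. That trace would measure neither size nor abundance.

Switch to an antibody validated against deglycosylated mouse LAMP-2, checking isoform coverage if it targets the tail. Since accounts of GL2A7 vary, pilot both antibodies on one extract, digested and mock-treated. Set your window around the shifted peak that the validated antibody finds.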